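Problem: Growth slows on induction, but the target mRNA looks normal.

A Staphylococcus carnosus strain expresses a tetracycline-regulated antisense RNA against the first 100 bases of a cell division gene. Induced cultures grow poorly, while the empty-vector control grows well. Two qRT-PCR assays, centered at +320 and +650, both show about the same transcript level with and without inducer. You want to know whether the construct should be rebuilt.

Keep the construct and move the primers. Antisense can deplete RNA where it binds while sparing the remainder, so both downstream assays could be falsely negative. Retest your random-primed cDNA with a forward primer near +20 and a reverse primer near +180. This product requires continuity across most of the binding site, and the outside primer prevents amplification of antisense or plasmid. Verify that on plasmid alone. Findings differ between laboratories, so compare old and new assays side by side. A drop confined to the new one indicates local knockdown.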